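A rat with a spinal injury is placed on a turning rod and simply lets go. It may be capable of staying on, but the stopwatch records zero, because the task needs willingness too. Scoring refusals this way understates recovery. In general, a measure that demands an additional response confuses failure to respond with lack of ability.

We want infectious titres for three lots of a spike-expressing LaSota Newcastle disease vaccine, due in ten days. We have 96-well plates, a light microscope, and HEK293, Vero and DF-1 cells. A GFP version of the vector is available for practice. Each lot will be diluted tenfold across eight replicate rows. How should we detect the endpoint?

Under a light microscope, activity is credited only when cells visibly react, so any that stay outwardly calm produce false zeros.

- Ability to stay on corresponds to infectious virus in the well.
- Willingness corresponds to the cells' tendency to show damage.
- A refusal scored as zero corresponds to an infected well called negative.

Each such well lowers the titre by 0.125 log10, so a good lot could fail. The remedies differ, though. An observer can record a rat's refusal separately, whereas a quiet infection looks like none, so the cells must be chosen beforehand.

Choose adherent Vero in glutamine-supplemented, serum-free VP-SFM. HEK293 may show only isolated rounding, and DF-1 no change. Seed 15,000 cells per well, then add 100 µL of diluted virus with 1 µg/mL TPCK-trypsin in place of the medium next day. On days 4 and 7, score aggregates or disruption absent from trypsin-treated mocks. Practise on the vaccine in this medium, because the GFP version can make unsuitable cells look adequate.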